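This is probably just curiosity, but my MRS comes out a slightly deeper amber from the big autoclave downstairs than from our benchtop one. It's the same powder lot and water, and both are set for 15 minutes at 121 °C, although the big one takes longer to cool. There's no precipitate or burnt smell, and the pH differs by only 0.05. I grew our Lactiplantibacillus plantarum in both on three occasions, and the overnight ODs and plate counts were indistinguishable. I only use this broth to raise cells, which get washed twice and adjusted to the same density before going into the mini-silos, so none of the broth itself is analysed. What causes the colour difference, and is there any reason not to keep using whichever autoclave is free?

Keep using whichever autoclave is free. The deeper amber comes mainly from Maillard browning, in which the glucose in MRS reacts with amino groups from the peptone and extracts, along with a little caramelisation. The big autoclave cools more slowly, so the broth spends longer hot despite the identical setting.

Severe overheating can use up nutrients and produce inhibitory compounds, but you have no sign of that. A pH difference of 0.05 is negligible, and matching ODs and plate counts on three occasions cover what matters for raising an inoculum. Washing twice and adjusting the density also leaves very little broth to reach the mini-silos, so there is no need for further testing.

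Just take the bottles out once the cycle has finished and it is safe to open, since sitting in a hot autoclave overnight darkens MRS much more.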